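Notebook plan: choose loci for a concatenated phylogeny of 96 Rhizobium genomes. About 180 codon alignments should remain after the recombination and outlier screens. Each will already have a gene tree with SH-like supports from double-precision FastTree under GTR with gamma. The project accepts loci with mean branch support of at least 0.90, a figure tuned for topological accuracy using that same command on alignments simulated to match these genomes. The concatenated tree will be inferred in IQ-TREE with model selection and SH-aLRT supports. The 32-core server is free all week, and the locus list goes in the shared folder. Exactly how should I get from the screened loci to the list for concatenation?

A support cutoff only has meaning alongside the procedure that produced it, so start by comparing the simulated alignments with the real ones. Both go through the same FastTree command, with the same model and the same kind of support, and the simulations were built to match these genomes. SH-like supports can be generous, but that generosity was already present when 0.90 was tuned. It could not hide as a shared fault, because accuracy in a simulation is judged against a known tree.

Real loci do have a messier past. Rhizobium exchanges genes, and a transferred segment or a misaligned sequence can strongly support a misleading branch. Your recombination and outlier screens address this first, bringing the survivors closer to what was simulated. Closely related strains also produce very short branches, but the double-precision build handles these, and FastTree treats identical sequences the same way in both sets.

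Next, consider the change of program. IQ-TREE will estimate its own models and tree from the alignments, so it inherits no FastTree supports and the two need not match. With the server free, rebuilding every gene tree in IQ-TREE would be easy. However, you would then be applying 0.90 to numbers it was never tuned for. The filter will also favour longer, more variable genes, which is reasonable when the aim is an accurate topology.

Use the existing FastTree trees. For each screened locus, average the reported internal branch supports on their 0 to 1 scale, and keep every locus whose mean is at least 0.90. Put those locus names and their means in the shared folder, then concatenate their alignments for IQ-TREE. I am confident the plan is sound as written.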